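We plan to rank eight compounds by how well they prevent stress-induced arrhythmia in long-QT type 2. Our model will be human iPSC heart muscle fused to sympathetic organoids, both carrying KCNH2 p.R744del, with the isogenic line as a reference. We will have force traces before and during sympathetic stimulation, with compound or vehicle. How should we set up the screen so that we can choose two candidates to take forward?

The customary trigger is isoprenaline, but it accelerates these tissues without making them irregular, so your compounds would have nothing to prevent. Nicotine under atropine, used to stimulate the neurons, does provoke irregular beating in the mutants and spares isogenic controls.

Establish the trigger before ranking anything. At the calcium concentration giving half-maximal force, challenge both innervated genotypes with 30 µM nicotine under 100 nM atropine and, separately, 1 µM isoprenaline. Compare the standard deviation of interbeat intervals over the first 30 seconds with baseline and between genotypes. Look for extra beats too, because a compound that merely changes rate can shift that number. Slowing does not imply protection: 1 µM propranolol slows these tissues without preventing the irregularity.

A direct drug action on mutant muscle has not been excluded, so give neuron-free mutant rings the nicotine challenge and judge each against its own baseline. Confirm coupling through propranolol-reversible acceleration in innervated controls, allowing for roughly 30% nonresponders.

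If only innervated mutants given nicotine become irregular, rank your compounds against that challenge.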